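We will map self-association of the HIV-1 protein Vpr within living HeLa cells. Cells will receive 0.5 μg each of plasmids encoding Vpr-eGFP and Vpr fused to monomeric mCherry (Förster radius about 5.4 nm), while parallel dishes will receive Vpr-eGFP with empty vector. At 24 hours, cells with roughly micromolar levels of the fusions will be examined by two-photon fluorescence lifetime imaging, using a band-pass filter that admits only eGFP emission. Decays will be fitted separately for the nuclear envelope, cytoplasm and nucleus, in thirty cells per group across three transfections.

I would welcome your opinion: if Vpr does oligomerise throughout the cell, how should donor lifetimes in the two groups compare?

An excited eGFP normally decays with a lifetime of roughly 2.4 to 2.6 ns. A nearby mCherry provides an additional route for losing that energy, so the lifetime shortens. Transfer is 50% efficient at 5.4 nm but only about 2% at twice that distance. Lifetime is largely independent of donor concentration, and your filter excludes acceptor emission, so shortening reports proximity on the scale of a protein complex.

Since the control dishes contain no mCherry, it is reasonable to ask whether simply adding acceptor could cause shortening. At 1 μM, molecules are roughly 100 nm apart, and fewer than one donor in a thousand has an acceptor within one Förster radius by chance. Appreciable random transfer in solution requires concentrations approaching millimolar, so even tens-fold enrichment at the nuclear envelope would contribute little. Direct binding between the tags is also negligible here. Monomeric mCherry has no appreciable affinity for eGFP at micromolar levels, and eGFP's weak tendency to dimerise involves other eGFP molecules. Neither effect should change your interpretation.

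If Vpr oligomerises throughout the cell, the cotransfected cells should therefore have shorter donor lifetimes at the nuclear envelope, in the cytoplasm and in the nucleus. As a rough illustration, donor-only cells might give 2.5 ns and cotransfected cells 2.0 to 2.3 ns. Using E = 1 − τ(DA)/τ(D), that corresponds to an apparent efficiency of 8 to 20%. The donor-only cells will also contain oligomers, but transfer between identical eGFPs leaves their lifetime essentially unchanged.

The exact drop will depend on tag geometry and the fraction of donors with a mature mCherry partner, so it need not be equal across cells or compartments. Compare each compartment with its donor-only counterpart, treating transfections as the independent replicates. Consistent shortening in all three would support Vpr self-association throughout the cell.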